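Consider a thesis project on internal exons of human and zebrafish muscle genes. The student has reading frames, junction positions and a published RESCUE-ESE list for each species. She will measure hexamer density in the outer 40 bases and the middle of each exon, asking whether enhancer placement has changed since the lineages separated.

Density equals matches divided by windows, so it reflects both exons and list. Motifs encoding amino acids that junctions avoid will tend to match centres, wherever real enhancers lie. The largely C-rich, A-poor zebrafish list favours just such amino acids, although both species' junction preferences are similar. A spurious difference is therefore likely, though this is an inference.

She should first compare list composition with verified enhancers, regress amino acid frequencies on junction distance, and rank-correlate the slopes with codon enrichment in each list. A positive correlation with unusual composition calls for scanning both species with shared and human hexamers, similarly checked.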